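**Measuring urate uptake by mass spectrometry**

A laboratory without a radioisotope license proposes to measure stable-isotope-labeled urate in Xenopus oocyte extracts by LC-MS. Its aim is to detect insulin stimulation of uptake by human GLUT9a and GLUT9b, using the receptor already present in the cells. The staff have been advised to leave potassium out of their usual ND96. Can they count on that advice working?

In unmodified ND96, insulin stimulates GLUT9b but leaves GLUT9a uptake without a detectable change. So yes, the advice works. Omitting potassium is an established way to improve the response of both isoforms, and GLUT9a's uptake increases around threefold, overtaking GLUT9b's in relative terms. The effect occurs in the living cell, before extraction, so the instrument needs only to quantify the label reliably above background.

Allow expression to proceed in normal ND96. Then transfer the oocytes to 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES (pH 7.4, about 25°C), and keep them in that medium through exposure to 1 μM insulin and uptake of the label. Process untreated cells in parallel, and correct each condition with its own water-injected blanks.

The medium is not physiological, and it leaves resting GLUT9b uptake close to three times that of GLUT9a. For each isoform, therefore, state the additional picomoles taken up per oocyte as well as the treated-to-untreated ratio, and identify the medium beside both.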